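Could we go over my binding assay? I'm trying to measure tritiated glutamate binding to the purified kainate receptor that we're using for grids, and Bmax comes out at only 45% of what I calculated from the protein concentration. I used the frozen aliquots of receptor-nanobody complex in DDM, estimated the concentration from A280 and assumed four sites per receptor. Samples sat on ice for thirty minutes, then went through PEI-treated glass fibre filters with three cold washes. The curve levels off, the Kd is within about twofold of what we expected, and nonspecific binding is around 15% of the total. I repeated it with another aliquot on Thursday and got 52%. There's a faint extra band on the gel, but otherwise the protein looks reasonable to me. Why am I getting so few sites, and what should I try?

My best bet is loss during filtration, compounded by overestimated receptor concentration.

1. Glutamate can dissociate during washing, and solubilized receptor can pass through filters. Compare one, two and three rapid washes, and stack two filters to catch breakthrough. If either matters, switch to scintillation proximity or equilibrium dialysis.
2. A280 includes the nanobody and the extra band. Use the whole complex's extinction coefficient and check against BSA standards on a gel.
3. Some receptor may be inactive after freezing in DDM. Compare fresh and thawed material by binding and SEC.
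4. The nanobody may block or slow binding. Try receptor alone and a two-hour incubation. If receptor alone binds more and your nanobody potentiates, try adding glutamate before it, in case it shuts some pockets while they are still empty.

Recheck specific activity and counting efficiency, then start with the washes. Half the theoretical Bmax is common, so I'd continue with grids if SEC looks good.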